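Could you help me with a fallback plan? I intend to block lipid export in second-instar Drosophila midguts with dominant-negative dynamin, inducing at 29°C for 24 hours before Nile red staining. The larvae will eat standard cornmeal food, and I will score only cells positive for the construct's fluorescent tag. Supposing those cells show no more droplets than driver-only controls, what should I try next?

Most people would suspect that the construct never came on, but scoring tagged cells takes care of that. I would look instead at the whole day that passes unobserved between switch and stain. Living systems keep adjusting, and a gap that opens early may have closed before anyone looks. Immunologists see this when a weak T cell receptor matches a strong one overnight, because the activation marker approaches a plateau, although the two differ clearly at four hours.

Your gap is the extra lipid, and here it closes because the load falls. Droplets increase within 3 hours of induction, pack the posterior midgut by 6, and are greatly diminished by 24. Uptake may eventually fail as well, though that is untested. Your negative result could therefore conceal a successful export block.

Shorten the induction to about 6 hours, using prewarmed food and identically shifted controls. If you can, also stain at 0, 3, 9 and 12 hours to locate the window on your diet. Should droplets still be sparse, examine the earlier samples before trying any longer induction.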